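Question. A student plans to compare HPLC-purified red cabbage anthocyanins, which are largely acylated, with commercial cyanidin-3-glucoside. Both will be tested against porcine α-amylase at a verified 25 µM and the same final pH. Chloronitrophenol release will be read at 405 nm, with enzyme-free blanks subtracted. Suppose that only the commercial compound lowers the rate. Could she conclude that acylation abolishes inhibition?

Model answer. Acid carried over from HPLC might seem a concern, but the final pH is matched.

The weakness is that the same product is being measured against two different chemical backgrounds. A background can contribute a signal of its own, and it can also change the signal obtained from each molecule of product. Blanks without enzyme generate no product, so they correct only the first effect.

Here the cabbage preparation may carry plant compounds that the commercial standard lacks. Such compounds are a proposed, unproven reason why black carrot anthocyanins, acylated or not and even after HPLC, can overstate chloronitrophenol release and mask inhibition. Results vary among laboratories and may not extend to cabbage. If they do, she would be attributing an optical error to molecular structure.

She cannot yet conclude even that the cabbage pigments are inactive. That null needs a rate measurement that uses no light, such as single-injection calorimetry. She should equilibrate about 1 mM substrate at 37 °C, alone or with each preparation at 100 µM, then inject enzyme to about 5 nM and follow the reaction to completion. Inhibition should reduce the starting power and lengthen the run, with little change in total heat. Repeating at 25 µM separates interference from dose. If the cabbage pigments inhibit there by calorimetry alone, she should rank the two preparations by calorimetry.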